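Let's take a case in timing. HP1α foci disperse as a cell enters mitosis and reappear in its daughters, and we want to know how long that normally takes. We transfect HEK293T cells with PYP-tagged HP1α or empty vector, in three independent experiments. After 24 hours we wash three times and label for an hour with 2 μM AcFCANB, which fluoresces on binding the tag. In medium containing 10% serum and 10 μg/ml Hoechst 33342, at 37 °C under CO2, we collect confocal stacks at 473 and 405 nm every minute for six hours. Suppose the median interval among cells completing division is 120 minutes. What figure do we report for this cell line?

Imagine that 120 minutes turns out to be wrong, although the empty-vector cells were dark and all three experiments agreed. Those checks show that the signal depends on the tag and is reproducible. They cannot show whether watching the cells changed their timing, because every dish received the same stain and illumination.

The step I would suspect is the Hoechst imaging. At 10 μg/ml, about 18 μM, you are using roughly ten to a hundred times the concentration usually chosen for long live recordings. The dye itself interferes with topoisomerases and chromosome segregation, and you then excite it on the DNA through 360 stacks at 405 nm. The resulting damage tends to hold cells in G2 and can delay or derail those that enter mitosis. Counting only completed divisions does not fix this, since the survivors can still be slowed, while the most delayed drop out of the record.

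To matter, the delay would need to be a few tens of minutes, which is quite plausible under these conditions. HP1α largely leaves chromatin in prophase and returns around telophase or early G1, so I would expect an interval near the length of mitosis, very roughly an hour. Overexpressing HP1α could also shift when foci become visible, but that is probably a smaller effect, and you can check it by comparing dim and bright cells.

I would not report a normal figure for HEK293T from this experiment. The 120 minutes describes transfected cells that completed division under heavy Hoechst staining and violet illumination, and it is probably an overestimate. Repeat without Hoechst or the 405 nm line, using low-power 473 nm stacks every three to five minutes, and follow mitosis by transmitted light or a red histone marker. Report that median once division frequency and rounding-to-cytokinesis time match those of unstained cells viewed by transmitted light alone.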